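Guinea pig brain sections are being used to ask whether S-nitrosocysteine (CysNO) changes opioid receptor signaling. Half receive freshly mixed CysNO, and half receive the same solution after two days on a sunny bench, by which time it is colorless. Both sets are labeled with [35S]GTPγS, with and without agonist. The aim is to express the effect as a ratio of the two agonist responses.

Each response is agonist binding minus its own basal binding. Write the untreated response as R. Fresh donor changes it to R × f, and the aged mixture changes it to R × a. The proposed ratio is therefore f/a, which equals f only if a = 1.

Fading cannot establish that, because color reports the donor and ignores its breakdown products. CysNO aged in light and air can nearly abolish receptor-stimulated binding in brain sections. With a near zero, even an inhibitory f can look like enhancement.

It follows that R must be measured directly. Add untreated and pH-matched vehicle sections, and calculate separately for each stock:

Percent of control = 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

Evidence on aging is limited, so measure a for several receptors, including adenosine A1. General suppression disqualifies the old solution.

To attribute f to S-nitrosothiol chemistry, check that 1 mM dithiothreitol during labeling removes it, and that fresh S-nitrosoglutathione reproduces it while nitroprusside and 8-bromo-cGMP do not.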